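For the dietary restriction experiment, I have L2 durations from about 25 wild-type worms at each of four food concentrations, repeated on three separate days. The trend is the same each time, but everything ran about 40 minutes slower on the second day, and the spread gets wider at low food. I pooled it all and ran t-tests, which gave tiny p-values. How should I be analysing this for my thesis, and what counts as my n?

Your n is three independent experiments, with about 25 worms per condition in each. Worms run together share food and temperature, so pooling them overstates your certainty. I would treat day as a block, which accounts for the slow second day.

1. Log-transform the durations, since spread often grows with the mean, and check the residuals after fitting.
2. Average the logged values for each concentration on each day, giving 12 means.
3. Fit an ANOVA with food and day as factors. In R, use lm(mean_log ~ food + day), with both coded as factors, leaving six residual degrees of freedom.
4. Compare each concentration with the highest using Dunnett's test, or test a trend against log concentration if dose response was your planned question.
5. Back-transform to report percentage delays with 95% confidence intervals, alongside durations in hours.

A mixed model on individual worms, with random effects for day and day by food, should agree. It is preferable if group sizes are very uneven, and nlme lets you fit a separate variance for each concentration.

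Plot individual worms coloured by day, with daily means on top. Report the coefficient of variation, since greater variability at low food may be a finding itself, and count any arrested worms separately. Your p-values will probably grow, but a trend repeated on all three days is good evidence.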